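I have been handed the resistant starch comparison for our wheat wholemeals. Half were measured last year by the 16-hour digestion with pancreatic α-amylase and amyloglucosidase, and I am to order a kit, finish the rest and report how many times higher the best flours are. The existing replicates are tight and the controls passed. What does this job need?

A fresh kit may contain another α-amylase lot. That alone can double a wholemeal reading while kit controls and purified starch barely move, so passing controls cannot justify pooling the years. I will reassay last year's flours beside the rest with one recorded lot.

Even that leaves my ratios uncertain, because flours shift by different amounts and the effect need not cancel. I will repeat the comparison with a second lot. If the lots disagree, I will report each separately and claim only what both support.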